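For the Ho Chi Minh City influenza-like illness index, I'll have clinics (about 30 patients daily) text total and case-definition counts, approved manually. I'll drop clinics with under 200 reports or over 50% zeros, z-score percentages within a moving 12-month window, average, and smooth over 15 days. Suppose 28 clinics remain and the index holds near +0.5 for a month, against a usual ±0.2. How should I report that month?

Each clinic is scored against its own 12-month mean and spread, so a value of +0.5 means that clinics were, on average, half a standard deviation above their own normal daily percentage of influenza-like illness.

With about 30 patients a day, one extra case moves a clinic's figure by roughly three percentage points, so it is worth asking whether small counts could produce this rise. If clinic noise is largely independent, averaging 28 clinics reduces a standard deviation of 1 to roughly 0.2, and smoothing over 15 days reduces it to roughly 0.05. Missed reports and day-to-day correlation make the real noise somewhat larger, but the usual range of ±0.2 already includes them. The observed level is well outside that range and lasts twice the smoothing window, so neither counting noise nor one odd day is a reasonable explanation. A single clinic would have to sit roughly 14 standard deviations high to produce it alone.

The units are standardised, so +0.5 does not mean 50% more cases. The case definition covers respiratory illness from any cause, and smoothing blurs the start and end dates by about a week.

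Report the month as a sustained period of above-normal influenza-like illness activity across the participating clinics, with the 28-clinic index near +0.5 against a usual range of ±0.2, and give the approximate dates and the underlying percentage of visits alongside it.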